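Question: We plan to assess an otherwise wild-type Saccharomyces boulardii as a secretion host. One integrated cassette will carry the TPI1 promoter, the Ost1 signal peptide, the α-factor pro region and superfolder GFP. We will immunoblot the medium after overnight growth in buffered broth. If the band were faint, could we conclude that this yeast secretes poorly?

Best answer: Your test stacks two aids whose jobs overlap. When one part removes an obstacle, a second that tackles the same obstacle has little left to offer, yet keeps whatever costs it carries.

The pro region helps this GFP mainly by rescuing entry into the endoplasmic reticulum (ER) after translation. Ost1 already sends it in during translation. In wild-type S. cerevisiae, combining them speeds ER exit but can lower yield, because the receptor Vps10 diverts more product to the vacuole, for unresolved reasons. I would suspect this in so close a relative, so you might reject a useful host over a poor leader.

A faint band would therefore tell you only about that construct. The hybrid works well for this GFP in Pichia pastoris, and other labs get mixed rankings with other proteins, so check yours. Compare single-copy integrants carrying Ost1 alone, the hybrid and the complete α-factor leader. Blot cells and medium for both amount and product size, and look for GFP in vacuoles stained with FM 4-64. If the pro region is responsible, the direct Ost1 fusion should put more in the medium.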